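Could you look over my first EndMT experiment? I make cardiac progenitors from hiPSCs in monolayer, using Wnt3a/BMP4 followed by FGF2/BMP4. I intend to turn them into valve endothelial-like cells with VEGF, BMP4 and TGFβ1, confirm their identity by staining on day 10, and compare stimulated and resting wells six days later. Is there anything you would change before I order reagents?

Leave BMP4 and TGFβ1 out of specification. Cells made with them can pass day-10 staining yet become mesenchymal at rest, which shrinks your apparent response. From day 4, use E6 with only 100 ng/mL VEGF, and continue that full dose in resting wells through day 16.

Judge the culture at that endpoint, beside day-10 and stimulated cells. Resting wells should retain their cobblestone shape, PECAM1 and nuclear NFATC1, with little rise in COL1A1 or POSTN. Experience varies between labs, including how soon drift begins, so confirm this in your line.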